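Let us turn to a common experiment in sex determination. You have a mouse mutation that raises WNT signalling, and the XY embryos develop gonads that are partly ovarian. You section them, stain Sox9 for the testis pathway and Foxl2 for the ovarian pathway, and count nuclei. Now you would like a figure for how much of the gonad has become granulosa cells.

A quick tally of Foxl2 without Sox9 risks overstating that figure, even with rete and interstitium removed. Supporting-like cells can expand, become feminised and apparently occupy the poles too. That evidence comes from Znrf3 mutants alone, so check your own line. Co-stain for Pax8 and set aside every cell above negative-control background, because the best granulosa mimics express it most weakly. Call the remaining Foxl2-only cells candidates. This stain is unvalidated, and we know no marker that draws a clean line, so you need single-cell transcriptomes before claiming true proportions.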